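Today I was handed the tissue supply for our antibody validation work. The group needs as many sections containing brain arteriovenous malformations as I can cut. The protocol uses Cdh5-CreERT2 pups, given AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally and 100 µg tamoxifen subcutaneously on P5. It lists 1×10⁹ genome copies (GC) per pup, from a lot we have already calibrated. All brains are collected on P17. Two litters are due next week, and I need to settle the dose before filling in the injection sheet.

Lesion number rises roughly in proportion to dose, at about one per 1.6×10⁷ GC, so this protocol should give around 60 per brain. That becomes a problem when mice must reach adulthood with a few separate malformations. For that purpose I would use about 3×10⁷ GC, aiming for two.

Our collection is only twelve days after injection, though, and we want plenty of lesions. Lowering the dose would just leave me cutting mostly empty sections. I will keep 1×10⁹ GC, carry out the usual welfare checks and collect on P17.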